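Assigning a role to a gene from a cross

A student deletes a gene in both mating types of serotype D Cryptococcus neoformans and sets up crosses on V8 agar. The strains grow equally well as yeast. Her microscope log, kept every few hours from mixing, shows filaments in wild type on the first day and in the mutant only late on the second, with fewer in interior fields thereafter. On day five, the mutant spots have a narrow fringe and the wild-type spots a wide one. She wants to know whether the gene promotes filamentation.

The customary approach is to compare fringes after several days and read a narrower one as the loss of a promoting gene. Its weakness is that losing a repressor can produce the same picture. Such a cross may filament by about 8 hours and then fall behind at the edge, perhaps because its response ends sooner. When only late photographs exist, direction must be settled from onset and from the sparse interior of diluted mixtures spread on V8-coated slides.

This student, however, watched from the beginning. Her mutant started after wild type and remained behind in the interior. It had no head start for the fringe to conceal, so the customary reading is sound, and she can complete the work with ordinary spots.

1. Prepare wild-type, deletion and complemented crosses from independent cultures, with equal numbers of each partner and matched totals.
2. Spot equal volumes on one batch of V8 agar and incubate at 26°C under the same lighting.
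3. Photograph all spots on the same day at the same magnification.
4. Measure fringe width at several fixed positions and average these within each spot. Compare genotypes using independent crosses as the replicates.
5. Confirm that complementation restores the fringe, and report the delayed onset together with the widths.

She can conclude that the evidence supports a promoting role under these conditions. Enhanced filamentation on overexpression, and a weaker or later pheromone response in the deletion, would strengthen the case. None of these observations shows that the protein acts directly on mating genes.

How often late fringes reverse a conclusion is unknown. The evidence comes largely from images of one regulator's mutants, and experience in other laboratories is mixed. Readers can check their own strains as this student did, by seeing whether onset and interior filaments agree with the final fringe.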